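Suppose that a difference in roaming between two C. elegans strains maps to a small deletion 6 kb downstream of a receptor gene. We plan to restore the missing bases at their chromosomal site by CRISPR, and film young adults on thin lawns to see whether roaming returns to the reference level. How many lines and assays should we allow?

Restoring a mapped regulatory sequence raises a question that replication cannot answer: is the rest of the gene's control present? Mapping overlooks elements that both strains share, and a clone cut to fit the interval may omit them. This is probably why single fosmids fail to restore exp-1 aggregation, whereas overlapping ones spanning about 70 kb succeed.

Such a failure requires that the gene be removed from its surroundings. Here the repair is made in the chromosome, so both flanks remain, however far they extend.

Ordinary replication therefore serves. Recover three independent edited lines, confirm each by sequencing, and assay them on at least three days beside both parental strains.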